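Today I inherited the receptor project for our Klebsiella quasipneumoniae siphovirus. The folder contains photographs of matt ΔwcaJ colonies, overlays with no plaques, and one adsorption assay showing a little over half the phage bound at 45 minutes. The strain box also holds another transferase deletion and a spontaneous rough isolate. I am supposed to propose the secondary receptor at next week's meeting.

Do I know there is one? Matt colonies could still carry long polysaccharide that gradually collects phage, and my other rough strains might bind next to nothing. That isn't seen everywhere, so I need to look for myself.

I'll extract equal cell numbers of all three and the parent, then look for slowly migrating material with alcian blue after SDS-PAGE. I'll also count free phage at minutes 10 and 60 against cell-free controls. If only polymer-bearing strains bind, leftover polysaccharide becomes my leading candidate. Until then, my slide will say that residual capsule remains possible.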